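The C450A mutation does not guarantee that an AsLOV2 construct ignores light. Although it removes the cysteine central to the normal photocycle, AraC carrying an AsLOV2 C450A insert in *E. coli* is active in darkness and switches off under 16 hours of continuous blue light at a modest 6 W/m². Be alert whenever you rely on C450A to keep a protein in its dark state through a long illumination. A "light-insensitive" control that switches off can make you dismiss real photoswitching as an artifact, and a construct meant to stay active can look broken.

The likely explanation is that prolonged illumination drives the domain into its lit state despite the missing cysteine. Warming by the lamp is another possibility, because a rise from 37 °C to 41 °C also switches this hybrid off, but it is unlikely to explain the whole effect.

Before using C450A as a light-insensitive control, run it and the insert-free protein under your actual light intensity and full schedule, beside foil-wrapped duplicates. If illumination changes the C450A construct but not the insert-free protein, the mutant is not a light-insensitive control for that experiment.

When light is not your stimulus, as in temperature-switching experiments, incubate in darkness even with C450A. Limiting room light to brief handling, such as just before measurement, is a workable routine. It is not known to be better than incubating under ordinary laboratory lighting, and the mutation's protection during that brief handling is a reasonable assumption rather than an established fact.

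The shutoff holds across several variants of this one hybrid under the exposure described, although substitutions that stabilize the domain's A′α and Jα helices weaken it. Whether it extends to other proteins, other hosts, dimmer light, pulses or exposures of only a few hours is uncertain, so run the same check in those settings instead of assuming they are safe.

For this hybrid under continuous overnight blue light of similar intensity, expect the off state despite C450A. For any C450A construct, take your dark-state reference from a sample actually kept in darkness, and accept the mutant as a light-insensitive control only after it stays unchanged under your own light schedule.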